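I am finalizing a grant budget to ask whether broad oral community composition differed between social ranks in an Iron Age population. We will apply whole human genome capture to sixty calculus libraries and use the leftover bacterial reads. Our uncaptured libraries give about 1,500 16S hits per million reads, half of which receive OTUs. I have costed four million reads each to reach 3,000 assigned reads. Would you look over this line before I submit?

Please raise it to eight million reads each. Your calculation assumes that the OTU assignment rate survives capture, but it can fall by around half. The libraries may still be under 1% human, with just as many 16S hits per million, so routine quality checks can miss the loss.

In the justification, write that expected yield equals captured 16S hits × shotgun assignment rate × relative assignment after capture. Four million reads gives 6,000 × 0.5 × 0.5 = 1,500, and eight million restores your 3,000.

Also request a small pilot, since the halving is not well established across protocols. Sequence several libraries before and after enrichment, analyze them the same way, and report hit frequency and assignment rate individually. Use it to revise the factor, confirm that duplication permits deeper sequencing, and check unassigned reads for host, low-complexity or chimeric sequences.

Base rarefaction on assigned reads and compare the pilot pairs at one depth. Your comparison of social ranks should be workable for phyla, but make finer taxonomy, diversity and function conditional on separate validation.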